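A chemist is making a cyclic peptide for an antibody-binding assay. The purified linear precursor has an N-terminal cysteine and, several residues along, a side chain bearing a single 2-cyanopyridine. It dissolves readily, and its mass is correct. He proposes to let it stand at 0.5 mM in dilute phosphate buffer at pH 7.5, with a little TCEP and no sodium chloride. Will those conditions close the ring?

He should incubate the peptide as proposed, at room temperature, and follow it by liquid chromatography and mass spectrometry over the next few hours. Ring closure releases ammonia, so the product is 17 Da lighter than the precursor. Once the precursor has gone, he can purify the product by reversed-phase chromatography.

Much stronger conditions are needed when free cysteine must condense onto both nitriles of a dicyanopyridine attached to a protein. That reaction is slow and depends on salt, so it is run with 0.5 M aminothiol and 300 mM NaCl. There, each cysteine arrives from solution carrying a charged carboxylate, and two must add.

In this peptide, the cysteine belongs to the same chain as the only nitrile. Its carboxyl group is part of an uncharged peptide bond, and the chain keeps the partners close together. This is the ordinary cyanopyridine cyclisation, which proceeds readily in neutral buffer. Extra salt is unnecessary, and concentrated free cysteine would compete for the nitrile and spoil the yield.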